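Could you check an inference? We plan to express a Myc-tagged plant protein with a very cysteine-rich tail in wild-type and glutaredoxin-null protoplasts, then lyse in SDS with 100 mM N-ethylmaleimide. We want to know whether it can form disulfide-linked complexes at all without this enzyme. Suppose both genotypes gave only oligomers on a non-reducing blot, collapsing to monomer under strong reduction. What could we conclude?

Most readers would worry about disulfides forming during extraction, but your thiol block addresses that.

Two lanes at their maximum raise another question, because a saturated readout can make unequal samples look equal. One disulfide probably holds a subunit in an oligomer as well as several do, so comparing the extent of crosslinking in such proteins can require a matched series of partial reductions.

That ceiling only misleads you if your claim concerns degree, however. You are asking whether complexes form at all, and lightly or heavily crosslinked ones both answer yes. Run the non-reduced and strongly reduced lanes as planned, and transfer the whole gel, including the wells. Given that result, report that the protein forms disulfide-linked complexes in the absence of this glutaredoxin.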